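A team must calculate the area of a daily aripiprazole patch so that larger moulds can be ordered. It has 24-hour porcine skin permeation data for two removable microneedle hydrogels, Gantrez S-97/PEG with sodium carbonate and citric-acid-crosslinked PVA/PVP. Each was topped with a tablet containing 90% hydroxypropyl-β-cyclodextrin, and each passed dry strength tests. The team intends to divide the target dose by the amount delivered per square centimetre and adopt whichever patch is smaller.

**1. What must be known before either area is useful?**

The team must know whether that hydrogel can be removed whole after a day beneath this tablet. Cyclodextrin-rich reservoirs can cause the Gantrez gel to leave tips embedded in skin. Neither dry strength nor a permeation curve reveals this, so the smaller patch could be unusable.

**2. How can the team find out?**

It should apply each array to skin for 24 hours with either the actual tablet or one in which glucose replaces cyclodextrin. Arrays and unwiped sites are then viewed under magnification, matching pore contents to blunted needles. Each replicate is scored as 100 × needles missing tips / needles originally present. Damage confined to cyclodextrin suggests incompatibility. Damage with glucose as well suggests a curing, swelling or handling fault.

**3. Which data should set the mould size?**

Only data from a pairing that stays intact should be used, even if the patch ends up larger. PVA/PVP is the likelier choice, although the supporting evidence is narrow enough to need this confirmation.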